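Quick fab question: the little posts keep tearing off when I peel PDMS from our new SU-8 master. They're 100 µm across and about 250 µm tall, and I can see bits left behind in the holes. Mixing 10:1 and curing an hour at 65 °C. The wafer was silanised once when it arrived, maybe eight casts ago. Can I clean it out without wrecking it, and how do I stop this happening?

Yes, you can usually rescue it. Pour a few millimetres of fresh PDMS over the master, degas well, cure fully and peel slowly. The fragments often bond to the new layer and come out with it, though it may take two or three casts. Check the holes under a microscope, and avoid needles, sonication and acetone, which can chip or lift SU-8.

The likeliest cause of tearing is undercuring, as an hour at 65 °C leaves PDMS fairly weak. Stay at 10:1 but cure for at least four hours or overnight, and let the wafer cool gradually.

The silane may also have worn, or never coated the holes well. Once they are clear, put the wafer in a vacuum desiccator in the fume hood with a couple of drops of fluorinated trichlorosilane for one to two hours. Soft, tacky casts point to the cure, while firm casts that cling everywhere, or water failing to bead on the wafer, point to the coating.

When demoulding, cut around the device, wick a little isopropanol under the edge and lift slowly, since sharp bending shears posts at the base.

Posts at 2.5:1 should release easily. If the same ones keep breaking, the holes are probably undercut, and you'll need the master remade with adjusted exposure and a long-pass UV filter.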